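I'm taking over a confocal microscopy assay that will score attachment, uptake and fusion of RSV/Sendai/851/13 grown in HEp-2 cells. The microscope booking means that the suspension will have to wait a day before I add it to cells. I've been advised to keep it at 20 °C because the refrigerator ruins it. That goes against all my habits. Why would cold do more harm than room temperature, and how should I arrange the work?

The answer lies in F. Its prefusion form is metastable and refolds irreversibly to drive membrane fusion, so each molecule works only once. In this isolate, cold makes F lose that conformation before the virus reaches a cell. A day at 4 °C removes over half of the prefusion signal and essentially all infectivity, while total F is unchanged. The virions still attach and are taken up, but they fail to fuse. Under my microscope, storage damage would therefore look like a block late in entry.

Whether cold also harms other parts of the virion is unsettled, but 20 °C largely preserves infectivity either way. Prefusion signal still declines there, though less than in the refrigerator, so I want the wait as short as the booking allows.

To follow the condition of the virus, I need two antibodies. AM22 binds only prefusion F. Palivizumab binds both conformations, so it reports total F and would miss the damage if I used it alone.

On the imaging day, I'll spot 2 µL of held virus and of untreated virus in triplicate onto nitrocellulose, making one membrane for each antibody. Once the spots are dry, I'll block in 4% skim milk for 1 hour at room temperature and rinse in 1% milk. One membrane gets AM22 at 1:500, and the other gets palivizumab at 1:1000. Both then get HRP anti-human IgG at 1:5000, followed by chemiluminescent development. For each sample I'll calculate AM22/(AM22 + palivizumab) and divide by the untreated value, which gives me a semiquantitative measure of the prefusion F retained.

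I'll titrate both samples too. My assay needs infectious particles, and noninfectious virus can still give a substantial AM22 signal.

So I'll prepare the suspension as late as I can, put it in an incubator set to 20 °C, and take it straight from there to the cells when my booking starts.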